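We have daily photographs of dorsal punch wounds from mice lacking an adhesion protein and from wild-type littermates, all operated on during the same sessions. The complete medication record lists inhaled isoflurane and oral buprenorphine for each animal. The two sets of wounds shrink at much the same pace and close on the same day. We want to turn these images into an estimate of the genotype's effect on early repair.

A hasty verdict that anaesthetic masking explains this overlap would be wrong. That concern arises when bupivacaine injected at the wound slows early closure and removes the wild type's advantage. Evidence is mixed, so anyone using it should check against saline. These mice received no local anaesthetic, and the ordinary comparison applies.

Measured area depends on starting size, so take f(t) = area(t)/area(0). Each daily interval contributes a trapezoid, [f(t) + f(t+1)]/2. Sum these across days 0–5 per mouse, and estimate the genotype difference with its confidence interval. If that includes zero, report no detected difference under these conditions.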